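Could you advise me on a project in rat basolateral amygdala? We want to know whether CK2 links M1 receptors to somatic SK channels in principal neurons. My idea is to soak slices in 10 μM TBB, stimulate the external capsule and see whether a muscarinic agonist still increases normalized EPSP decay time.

Measure the SK current itself. In young rat CA1 at room temperature, TBB alone prolongs EPSPs and can seemingly abolish the agonist's effect while somatic SK current still falls by about half. Reports vary by lab, so check unnormalized amygdala decay against vehicle, since normalizing hides any slowing.

Record tail currents before agonist, during it and in 100 nM apamin. Subtract the apamin-resistant part, then calculate the fraction surviving agonist. Count a shift toward 1 in TBB, relative to vehicle, as support for CK2 involvement at the soma.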